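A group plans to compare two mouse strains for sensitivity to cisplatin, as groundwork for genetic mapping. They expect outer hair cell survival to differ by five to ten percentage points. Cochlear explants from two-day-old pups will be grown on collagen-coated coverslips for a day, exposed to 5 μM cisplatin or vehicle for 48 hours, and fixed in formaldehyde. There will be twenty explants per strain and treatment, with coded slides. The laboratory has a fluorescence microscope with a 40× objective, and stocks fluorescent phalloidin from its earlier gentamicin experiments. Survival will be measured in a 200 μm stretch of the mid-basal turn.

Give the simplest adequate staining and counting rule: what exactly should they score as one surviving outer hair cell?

Start with the size of the difference. A 200 μm stretch holds roughly 75 to 90 outer hair cells, so five percentage points is about four cells. Twenty explants will average down random miscounts, and coding protects against expectation. Neither removes an error that differs between strains.

Now consider the phalloidin on the shelf. It binds filamentous actin, so it shows bundles, cuticular plates and supporting cell junctions, whether or not the cell beneath was alive at fixation. The junctions are little trouble, because their outlines look quite different from a bundle. Inner hair cells can be excluded by position.

The harder question is whether an apical surface reliably stands for a living cell. After gentamicin, supporting cells generally remove dying hair cells and seal the gaps, leaving recognisable scars. Cisplatin can injure the supporting cells too, so dead hair cells may linger with their actin structures still in place. Conversely, an injured neonatal cell can lose its bundle and remain alive. A strain difference in clearance or bundle fragility could therefore pass for a difference in survival, and vehicle cultures would not reveal it. That is only a risk, but four cells leave little room for it.

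So we need to see the cell body. Myosin VIIa identifies it, although that protein can also persist in a corpse. Adding a nuclear stain lets us reject cells with condensed or fragmented chromatin. Deiters' cell nuclei could confuse matters, but they lie deeper and outside the myosin-positive cytoplasm, so focusing through at 40× should separate them. A death assay such as TUNEL adds little, since it cannot count cells already gone.

I would stain with anti-myosin VIIa and DAPI. Score one survivor for each continuous, myosin-positive cell body in the outer hair cell region that encloses one intact, uncondensed nucleus, with or without a bundle. Express the count per 200 μm as a percentage of the same strain's vehicle mean. As the one precaution, agree on the nuclear criterion using a few treated explants before scoring begins. I am fairly confident this is adequate, and would not trust phalloidin alone for so small a difference.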